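Can a protein seem to dwindle when none has been destroyed? In worms ground up without detergent, even a gentle spin to clear debris pulls down membranes and their attached proteins. If a mutant sends more of one protein into that pellet, a blot of the liquid suggests a shortage. What we call debris can contain what we came to measure.

Exercise.

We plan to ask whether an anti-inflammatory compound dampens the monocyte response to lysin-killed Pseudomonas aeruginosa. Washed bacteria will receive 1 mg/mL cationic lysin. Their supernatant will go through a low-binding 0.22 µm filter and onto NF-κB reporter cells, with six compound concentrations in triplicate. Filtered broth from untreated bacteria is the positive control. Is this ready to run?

Solution. The stimulus is cleaned before it is tested, and cleaning removes anything that travels with the unwanted matter. The filter corresponds to the worm spin, and the inflammatory material to the pelleted protein. The compound could be left with no response to dampen. The broth control would give no warning, since it stays active after filtration.

Filtering a lysin supernatant can take its NF-κB signal down to baseline, possibly by retaining lysin-bound aggregates, which even a low-binding membrane would catch by size. Revise the plan to titrate the compound against unfiltered material. Confirm sterility by plating 100 µL with the lysin neutralized, requiring no colonies after overnight incubation at 37°C. Include antibiotics in the wells, and keep the filtrate only as a paired comparison.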